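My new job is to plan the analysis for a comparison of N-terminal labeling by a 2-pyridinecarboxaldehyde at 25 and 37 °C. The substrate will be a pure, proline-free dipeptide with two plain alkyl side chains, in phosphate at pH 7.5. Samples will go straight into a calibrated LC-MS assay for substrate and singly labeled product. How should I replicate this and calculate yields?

I'll be reading an added mass as reaction at one particular place. That goes wrong when a treatment finds other susceptible groups, as when impurities in peptide mass tags iodinate tyrosine and deplete the expected signal. On proteins, my reagent can form persistent adducts beyond the terminus and lysines, making terminal yield read high. For a protein, I'd screen several reagents and map doubtful products.

But a label needs somewhere else to go. These side chains are inert hydrocarbon, the carboxylate won't hold an aldehyde in water, and the only amide is the one that takes part in the intended cyclization. One label here means reaction at the N-terminus.

I'll therefore run three independent reactions per temperature, divide product concentration by starting substrate concentration, and report means and standard deviations, without any site mapping.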